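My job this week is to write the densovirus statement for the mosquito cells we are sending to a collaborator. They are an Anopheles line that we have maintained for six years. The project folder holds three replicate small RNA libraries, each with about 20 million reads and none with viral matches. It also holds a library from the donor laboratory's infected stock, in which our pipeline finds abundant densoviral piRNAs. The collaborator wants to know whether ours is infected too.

The donor library is tempting as a positive control, but it only shows that the pipeline can find viral reads. Two infected stocks of one line can differ completely in whether they make those RNAs. Pooling my replicates won't help if ours makes none. I don't know how common that is, since the evidence is sparse, but the donor's infection gives me reason for suspicion.

So I need RT-PCR on the actual culture we're shipping. I'll random-prime total RNA and amplify two viral targets plus a ribosomal protein gene, with positive and blank reactions. Because densoviral DNA can contaminate RNA, I'll compare untreated, DNase-treated and RNase-treated portions. Bands that withstand DNase and require reverse transcriptase mean transcripts, while bands that withstand RNase mean DNA. Both targets should agree. If the donor's piRNAs cluster in one segment, I'll place primers outside it to avoid a possible integrated fragment.

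My draft will read "undetermined; no viral small RNAs detected." I'll change the status to infected after a confirmed positive, or to "virus not detected" after a properly controlled negative.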